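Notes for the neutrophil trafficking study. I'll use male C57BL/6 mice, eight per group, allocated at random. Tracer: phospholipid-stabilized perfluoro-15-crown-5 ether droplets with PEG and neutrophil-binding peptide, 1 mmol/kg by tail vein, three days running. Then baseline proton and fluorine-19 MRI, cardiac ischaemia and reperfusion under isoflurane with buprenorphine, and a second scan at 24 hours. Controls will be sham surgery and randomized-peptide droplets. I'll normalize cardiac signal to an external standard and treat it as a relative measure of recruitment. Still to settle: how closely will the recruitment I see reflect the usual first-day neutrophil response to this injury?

Picture one of your neutrophils maturing in the marrow. It meets droplets over three days, takes some up, and waits until the injury calls it out. Its cargo is chemically inert and PEG-coated. Peptide binding could prime it, but would have to alter adhesion or migration appreciably to matter, and uptake alone gives little reason to expect that.

Many droplets go to liver and spleen macrophages instead. Could that disturb the whole animal? Your total is about 1.7 g/kg, or roughly 25 µL of perfluorocarbon per mouse. It will persist there, but at this load I would expect benign storage, well short of injury sufficient to redirect the strong response to an infarct.

The cell also experiences the baseline scan's anaesthesia. Isoflurane can precondition the heart, but it is already part of your surgical model, so keep exposure and the interval before surgery consistent.

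You should see a close reflection of the usual first-day recruitment, with cardiac signal well above both controls. It remains a relative measure because unlabelled neutrophils are invisible and fluorine can stay after its carrier dies. Comparing cardiac neutrophil counts and CD11b with a few tracer-free infarcted mice would confirm this, but I would proceed as planned.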